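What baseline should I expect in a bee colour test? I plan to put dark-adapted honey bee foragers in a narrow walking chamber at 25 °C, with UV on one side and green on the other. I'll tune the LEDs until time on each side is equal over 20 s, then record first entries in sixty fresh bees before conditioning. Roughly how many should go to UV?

Best answer: Your tuning uses a number accumulated across a whole trial, although the start and the remainder reflect different behaviours. When unlike phases are merged, a strong effect in one can be weakened or erased by the other. Psychologists meet this when they switch a practised sequence of targets: people start adapting within a few repetitions, so the block average probably understates their initial disruption.

Your phases are choosing a side and remaining there. Ignoring switches, time is the fraction entering multiplied by the mean stay, so equal times leave the light with longer stays short of entrants. In honey bees that light is UV. Retention is only the probable explanation, but expect about twenty of your sixty to choose UV first, with UV catching up around halfway through. Against an assumed thirty, they would seem to have learned green already.

Since you will score first entries, tune on those. Try several intensity ratios, fit the fraction entering UV first against log ratio, and use the setting that gives 0.5. That should remove the bias, but confirm it in new bees, and plot the fraction on each side second by second to see what imbalance remains.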